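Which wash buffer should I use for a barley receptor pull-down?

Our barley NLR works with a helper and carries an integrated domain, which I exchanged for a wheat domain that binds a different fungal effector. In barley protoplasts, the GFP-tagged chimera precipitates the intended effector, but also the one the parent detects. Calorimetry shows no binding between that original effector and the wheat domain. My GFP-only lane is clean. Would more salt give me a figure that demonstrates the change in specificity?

Raising the salt until a band disappears is the common fix, but it cannot tell you what the receptor recognizes. Most of your bait is still the barley protein, and the original effector could be attached to that portion, perhaps through a bridging protein. This would fit both your calorimetry and your clean GFP lane.

Make a version with no integrated domain, fusing whatever flanks it, and include it from day one in future swaps. Precipitate the parent, chimera and deletion with each effector, using matched inputs and identical washes. If the deletion recovers the original effector, that association does not need the wheat domain.

Then base your specificity figure on activation. Transfect the chimera, helper and each effector, and measure protoplast death, for example by loss of a luciferase reporter. Include samples lacking effector and samples lacking helper. Death with only the intended effector supports a switch, however many bands remain.

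The evidence for this behavior is thin and comes from rice receptors, so let the deletion tell you whether barley does the same.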